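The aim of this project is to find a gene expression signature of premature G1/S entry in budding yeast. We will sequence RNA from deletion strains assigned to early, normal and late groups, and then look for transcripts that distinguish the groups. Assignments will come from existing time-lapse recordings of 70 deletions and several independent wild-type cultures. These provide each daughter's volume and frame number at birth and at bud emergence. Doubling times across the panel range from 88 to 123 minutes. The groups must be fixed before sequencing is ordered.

We will assign groups by G1 duration in minutes, compared between daughters of the same birth volume. Over this span of growth rates, that duration is nearly constant in wild type, while log volume gain, the product of growth rate and duration, drops by more than a quarter. Grouping by gain or budding size would put slow growers in the early group and some delayed strains in the normal group. The resulting signature could largely describe slow growth.

**Eligible cells.** A daughter will count only if at least 100 minutes of recording follow her birth, which limits selective loss of long G1 phases. Provisional assignments will require 100 daughters, and early or late assignments will be confirmed with 300.

**Score.** We will intersect the 10th-to-90th percentile birth-volume ranges of each deletion and wild type, and divide the result into ten equal intervals. The score will be the average, over intervals, of the deletion's median duration minus the wild-type median.

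**Thresholds.** Rank-sum P values from the intervals will be pooled by Fisher's method, with an initial cutoff of 0.001. Independent wild-type cultures will undergo identical scoring to estimate false calls and fix a minimum effect. Strains passing both thresholds will be early if negative and late if positive. Those within wild-type variation will be normal, however small they bud.

**Consistency.** Early strains must also show reduced size-matched gain, or they will be set aside as probable noise. Strains with normal timing and reduced gain will stay in the normal group as slow-growth controls. Very slow strains with long G1 and reduced gain will remain unassigned.

**Assumptions.** We assume that genetic and nutritional slowing affect timing alike. Before sequencing, we will record wild type on carbon sources spanning the panel's rates and verify that duration follows a single curve against birth volume. Any strain doubling more slowly than about 124 minutes on retesting will be held back. Conclusions will apply to daughters, and may reflect bud emergence as well as commitment.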